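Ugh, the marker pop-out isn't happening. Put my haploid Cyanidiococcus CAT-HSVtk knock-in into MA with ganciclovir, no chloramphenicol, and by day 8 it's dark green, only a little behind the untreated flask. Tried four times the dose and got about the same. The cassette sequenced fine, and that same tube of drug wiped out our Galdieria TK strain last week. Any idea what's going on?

It's most likely the drug. Ganciclovir kills HSVtk-bearing Galdieria but barely slows Cyanidiococcus, for reasons that aren't known. The Galdieria result clears the tube, and getting nothing from four times the dose argues against going higher. Excision may well be happening at its usual low rate, with nothing enriching for it.

Switch to 5-fluoro-2′-deoxyuridine (5-FdU, sold as floxuridine, not 5-fluorouracil or 5-FOA) at 10 µg/mL in MA without chloramphenicol. HSVtk converts it to 5-FdUMP, which kills by blocking thymidylate synthase. The dose may vary by strain, so set up the knock-in and untransformed parent in a 24-well plate at an OD750 of about 0.05, with twofold steps from 2.5 to 40 µg/mL, plus solvent and ganciclovir controls. You want a dose that kills most of the knock-in by day 7 while the parent survives. If killing fades, refresh the drug every three or four days in case it decays in hot acid. If every dose only slows growth, try another HSVtk substrate, such as brivudine (BVDU).

The next possibility is that HSVtk is poorly expressed or inactive, which correct sequence doesn't exclude. Chloramphenicol resistance only vouches for CAT, unless the two are fused. If no analogue separates the strains, check expression by RT-PCR or a western, and rebuild with a strong native promoter and codon-optimised TK if it's low.

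Less likely, your inoculum already contained lots of wild-type or popped-out cells. That's the quickest one to check: dilute the day 8 culture into chloramphenicol alongside the original knock-in and parent. Growth as fast as the knock-in means most cells kept the cassette, while a long lag means you should clone that flask now. Don't trust an excision band from bulk PCR, since rare cells or repeat artefacts can produce it.

For the pop-out itself, grow for a week without chloramphenicol and counterselect from a dilute inoculum. Keep the flask even when it looks dead, since recombinants grow out at about three weeks. Clone by limiting dilution and confirm excision with flanking and internal primers and restored chloramphenicol sensitivity, because TK mutants survive too. Failing that, confirm that the direct repeats are both intact and screen pooled clones for spontaneous excision, though that can take hundreds.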